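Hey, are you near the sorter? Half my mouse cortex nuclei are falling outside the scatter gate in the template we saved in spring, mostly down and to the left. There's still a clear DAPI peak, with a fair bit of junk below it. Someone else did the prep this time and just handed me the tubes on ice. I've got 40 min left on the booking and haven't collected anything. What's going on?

Most likely the spring gate just doesn't fit this prep. Scatter shifts with buffer and homogenisation, and a clear DAPI peak suggests usable nuclei. The junk is probably myelin and debris.

Display DAPI ungated, gate the peak, select singlets on area versus width, then redraw the scatter gate around those events. Threshold on DAPI just below the peak, and raise FSC gain if they're squashed against the axis.

If there's a microscope handy, spend five minutes sorting a few hundred of the shifted events onto a slide. If they're intact, keep them, since excluding small nuclei biases against glia. If they're ragged, gate them out.

Then start collecting into cold, BSA-coated tubes. Save a data file, and ask afterwards whether the myelin cleanup changed.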